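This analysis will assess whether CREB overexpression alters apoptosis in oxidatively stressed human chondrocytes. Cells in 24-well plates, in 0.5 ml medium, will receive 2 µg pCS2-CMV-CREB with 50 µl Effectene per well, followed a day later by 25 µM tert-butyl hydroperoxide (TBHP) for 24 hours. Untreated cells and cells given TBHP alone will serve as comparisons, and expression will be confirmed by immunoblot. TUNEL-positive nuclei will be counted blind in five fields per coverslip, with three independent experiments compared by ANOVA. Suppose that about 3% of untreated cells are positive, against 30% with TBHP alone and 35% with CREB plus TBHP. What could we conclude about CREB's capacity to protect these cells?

At face value, 35% against 30% suggests that CREB gives no protection. However, only the CREB group is transfected, so the comparison includes any harm done by the reagent and DNA. That could be minor at a gentle dose, but 2 µg DNA and 50 µl Effectene is roughly ten times the usual amount for a 24-well plate, and the reagent would be about a tenth of the medium volume. Substantial toxicity is likely, especially with TBHP added afterwards.

This could conceal a real benefit. For illustration, if transfection raised death under TBHP to 55%, then 35% would represent considerable protection. If it added little, CREB would be ineffective. The immunoblot, blind counting and ANOVA cannot separate these cases.

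We will therefore titrate the transfection down, starting near 0.2 µg DNA and 5 µl reagent, and compare CREB with matched empty vector, each with and without TBHP. As currently designed, the result would not establish whether CREB protects these cells.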